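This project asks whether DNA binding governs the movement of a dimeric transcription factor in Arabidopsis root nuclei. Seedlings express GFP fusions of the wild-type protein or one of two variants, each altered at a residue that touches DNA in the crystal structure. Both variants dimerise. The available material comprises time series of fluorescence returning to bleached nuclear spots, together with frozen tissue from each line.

Before comparing half-recovery times, we will measure known chromatin-associated partners per recovered dimer in replicate pull-downs. Variants that lose partners relative to wild type will be excluded from the main comparison, because that loss alone can speed recovery. Dimerisation is insufficient evidence: influenza PB2 F363A and F404A both assemble, but only the faster F363A loses RNA polymerase II association. We will also verify loss of DNA binding and target transcription, since normal mobility says little if activity persists. If qualifying variants move normally, we will conclude that DNA binding is probably not a major determinant.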